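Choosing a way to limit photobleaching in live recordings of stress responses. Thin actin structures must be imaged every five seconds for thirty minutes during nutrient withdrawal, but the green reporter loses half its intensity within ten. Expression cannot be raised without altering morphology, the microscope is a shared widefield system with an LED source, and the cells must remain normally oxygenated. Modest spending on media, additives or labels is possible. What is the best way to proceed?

I'd switch the reporter to mStayGold and cut the light dose per frame. It is much more photostable than EGFP under widefield illumination, uses the same filters, and is brighter at the same expression. Keep your existing actin probe and promoter, and choose a monomeric version, since the original StayGold dimerises and could bundle actin.

While that is being made, check that the LED is on only during exposure. Software switching can add substantial wasted illumination, which camera triggering eliminates. Focus in transmitted light, close down the field diaphragm and record a single plane. Start at 100 to 200 ms with the lowest power that resolves the structures, using a high-NA objective. Bin only if pixels remain about 130 nm or smaller at the sample. Cutting the dose to a third should stretch your half-life to roughly thirty minutes.

Next, use imaging medium without riboflavin or phenol red, because riboflavin accelerates GFP bleaching and adds background. Make fed and starved media from the same base, so bleaching differences don't look like biology. Skip oxygen scavengers, including Oxyrase-based antifades. I'd also avoid Trolox and ascorbate, which can blunt the stress signalling you're measuring. The antifade propyl gallate can instead increase filopodia in starved cells, probably by converting superoxide to the signal, hydrogen peroxide. This may vary by cell line, so check any additive against vehicle in starved cells too, since fed cells can look unaffected.

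If mStayGold falls short, or the cells prove sensitive to blue light, use a HaloTag version of the probe with JFX650, provided the microscope has a far-red channel. Label at 100 to 200 nM for 15 to 30 minutes and wash before withdrawal. SiR-actin avoids cloning, but can stabilise filaments and labels dynamic structures poorly. If you must keep the current reporter, combine lower light with denoising for tracing structures, and measure intensities on raw images.

Before collecting data, run the full thirty minutes on fed and starved cells, aiming for less than about 20% fading. Then compare each with an unilluminated field in the same dish, since starved cells can suffer light damage even when the label stays bright.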